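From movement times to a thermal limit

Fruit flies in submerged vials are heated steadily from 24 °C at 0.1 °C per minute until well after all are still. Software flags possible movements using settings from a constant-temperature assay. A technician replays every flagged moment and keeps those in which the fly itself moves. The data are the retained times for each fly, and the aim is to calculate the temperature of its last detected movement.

The usual calculation takes the latest detection, t, whose weakness is that it need not come from the animal. If m is the last detected real movement and a is the last artifact, then t = max(m, a). At ramp rate r, artifacts therefore add r × max(0, a − m) degrees. With a static threshold in warming water, this can outweigh missed twitches and inflate the limit.

Here, replaying every detection removes the artifacts, so t = m and the added term vanishes. Proceed normally: the temperature in °C is 24 + 0.1t, with t in minutes.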